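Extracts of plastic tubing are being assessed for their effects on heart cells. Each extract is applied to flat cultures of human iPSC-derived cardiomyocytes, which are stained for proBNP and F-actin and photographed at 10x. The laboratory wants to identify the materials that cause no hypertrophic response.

Measure NPPA and NPPB mRNA for every extract before declaring any inactive. A cell counts as proBNP-positive only above a brightness cutoff, so moderate induction can go uncounted. Area records only a projection, which need not expand when signaling rises. Both readouts can therefore stay flat together. In qPCR, product roughly doubles each cycle, so fourfold induction appears two cycles earlier. Hence fold change equals 2^−(ΔCq extract − ΔCq vehicle), where ΔCq is target Cq minus mean reference Cq. Accept a negative only when strong and moderate controls respond and both upper confidence limits stay below a vehicle-derived threshold.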